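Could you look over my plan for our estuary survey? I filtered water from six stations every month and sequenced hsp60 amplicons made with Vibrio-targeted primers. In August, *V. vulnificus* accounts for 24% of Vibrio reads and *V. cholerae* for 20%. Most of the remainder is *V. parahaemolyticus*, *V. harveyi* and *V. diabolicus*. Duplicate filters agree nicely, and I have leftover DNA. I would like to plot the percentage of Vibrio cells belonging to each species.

Your *V. vulnificus* and *V. cholerae* percentages are probably too high as estimates of cells. At those read shares, expect roughly twofold inflation, so each may be nearer a tenth of the community. Both carry hsp60 on each of their two chromosomes, which may contribute alongside primer affinity. Halving their reads is no calibration, though. Species such as *V. diabolicus* can be undercounted severalfold, and inflation shrinks when efficient amplifiers dominate. Your duplicates share these distortions, so their agreement cannot expose them.

Here is what I would do.

1. Assemble a reference from genome-derived hsp60 sequences trimmed to your amplicon, with both copies included and labeled.
2. Discard off-target reads, which may be the majority. Start by requiring 90% identity to a Vibrio reference, since looser cutoffs can admit *Photobacterium*.
3. Classify what remains, summing both copies within each species.
4. Prepare even and uneven mixtures of counted cells of your main species. Take them through the entire workflow, including extraction.
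5. From the even mixture, calculate each species' efficiency as e = read share / cell share.
6. Convert field read shares r to cell shares with p_i = (r_i/e_i) / Σ(r_j/e_j), summing over all species. For any you could not calibrate, try a range of efficiencies and plot the resulting interval.
7. Confirm that the formula recovers your uneven mixtures, and use the remaining errors to judge uncertainty.
8. Measure total Vibrio by qPCR on your leftover DNA, because samples with few vibrios give few usable reads.

The expected size of the bias rests on narrow laboratory evidence and is unverified in field samples. Different primers, strains, cycling or accompanying species could change or reverse it, so let your own mixtures decide. Until then, label the axis "share of reads" and flag both species as probable overestimates.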